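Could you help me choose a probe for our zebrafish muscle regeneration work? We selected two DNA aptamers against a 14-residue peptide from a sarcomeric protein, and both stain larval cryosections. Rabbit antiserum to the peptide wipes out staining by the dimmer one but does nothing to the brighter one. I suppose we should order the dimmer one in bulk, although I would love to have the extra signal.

Hold the order, because the brighter probe may be sound. Your peptide is long enough for two epitopes, and the rabbit's antibodies may cover only one.

Start by offering each aptamer peptide that is already antibody-bound. Coat protein A beads with your antiserum, wash, and incubate for an hour with or without 3 µM peptide. Wash three times, add 1 µM aptamer for an hour, and wash three more times. Elute in 0.15 M NaOH, neutralise with equimolar HCl, and count copies by replicate qPCR against standards. A high ratio of copies with peptide to copies without, for the bright probe alone, supports a separate site.

Next, stain larvae with 250 nM aptamer premixed with 12.5 µM recombinant protein. Its signal should weaken while an unrelated aptamer's signal survives. Follow with a pull-down from larval homogenate and an antibody blot.

Buy the bright probe if all three agree. Failure with good controls would favour off-target binding. Even a pass leaves additional targets possible, so try fish lacking the protein if you have them.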